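An incomplete nutrient supply can make a working system look incapable.

Isolated mouse muscle, stretched in buffer with glucose and amino acids, switches on growth signals without detectably making more protein. In complete medium it does both, possibly thanks to extra nutrients, though the responsible ingredient is unknown.

Fruit fly larvae abandon yeast paste containing Erwinia bacteria when it sits on nutrient agar, yet stay when it sits on plain agar. The bacteria probably need fresh nutrients, beyond the yeast, to make their repellent.

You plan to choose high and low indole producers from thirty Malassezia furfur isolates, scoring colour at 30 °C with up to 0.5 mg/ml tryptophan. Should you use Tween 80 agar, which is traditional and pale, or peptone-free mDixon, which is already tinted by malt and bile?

One option strips the diet down while demanding a product, which risks measuring the supply instead of the producer.

| System | Lean setting | Hidden ability |
|---|---|---|
| Muscle | Buffer | Increased synthesis |
| Bacteria | Plain agar | Repelling larvae |
| Yeast | Tween 80 agar | Browning |

Tween 80 agar can therefore put capable strains in your low group. Pigmentation needs suitable carbon and is promoted by inorganic sulfur, although missing sulfur is only a suspected explanation.

Choose peptone-free mDixon, correcting for its tint with uninoculated plates. Richer isn't always better here: tryptophan should supply the nitrogen, so add no peptone or ammonium. Retest pale isolates on glucose, salts and lipid medium containing sulfate.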